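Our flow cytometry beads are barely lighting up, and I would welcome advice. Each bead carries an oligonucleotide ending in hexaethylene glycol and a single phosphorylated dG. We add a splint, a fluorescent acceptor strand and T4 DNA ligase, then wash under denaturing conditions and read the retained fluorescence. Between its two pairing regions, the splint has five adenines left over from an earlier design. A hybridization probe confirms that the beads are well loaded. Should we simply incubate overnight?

Those five leftover adenines sit directly opposite your tether. When stacked, they span about 28 Å, but hexaethylene glycol extends to only 24.5 Å and typically spans about 19 Å. Unpaired bases have to fit within that reach or loop out, and adenines resist looping because they stack well. An overnight incubation is unlikely to make up the loss.

Reorder the splint with two thymidines there, giving a span of 18.6 Å. If the design needs five positions, make them all thymidine and allow up to 20 hours. Do not delete the spacer, because having none also ligates poorly.

Check the new splint in solution first, using 3.3 µM substrate, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and at most 33 µM ATP. A denaturing gel will distinguish unreacted substrate, which suggests a spacer problem, from stalled adenylate, which suggests excess ATP, poor pairing or too little time.

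This geometric picture is inferred from a short model junction, and surfaces may add effects. Compare both splints on your beads, with a mismatched splint as a control.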